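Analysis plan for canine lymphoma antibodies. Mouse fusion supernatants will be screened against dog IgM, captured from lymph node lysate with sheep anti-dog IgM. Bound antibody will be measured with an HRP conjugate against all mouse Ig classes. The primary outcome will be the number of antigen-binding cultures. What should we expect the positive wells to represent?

Before counting binders, we will run irrelevant mouse IgM and IgG at supernatant-like concentrations, with and without lysate. With goat anti-human IgM capture, IgM secretors score positive regardless of specificity, despite adsorption. For our sheep serum, this is a risk to check.

If the IgM control is positive, we will add protein G-HRP detection on F(ab')2 capture, expecting it to remove every IgM signal, including true binders. We will retain anti-mouse Ig for subclass coverage, isotype the hits, retest without lysate, and count lysate-dependent IgG cultures as candidates for specificity testing.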